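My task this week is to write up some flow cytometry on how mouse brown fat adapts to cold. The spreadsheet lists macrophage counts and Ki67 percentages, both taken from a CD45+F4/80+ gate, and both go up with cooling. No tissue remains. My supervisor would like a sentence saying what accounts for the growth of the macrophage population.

These two columns may reflect different cells. F4/80 also captures the monocyte-derived dendritic cells that build up during cooling, and sequencing suggests that dendritic cells cycle while the accumulating macrophages mostly do not. I will write, "F4/80+ myeloid cells increased in number and cycling, with dendritic cells likely contributing." I cannot offer division as the reason for macrophage expansion. Because the attribution rests on transcripts alone, our next cohort should compare EdU labelling in CD64+MerTK+ macrophages with that in CD11c+MHCII+ dendritic cells outside the macrophage gate.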